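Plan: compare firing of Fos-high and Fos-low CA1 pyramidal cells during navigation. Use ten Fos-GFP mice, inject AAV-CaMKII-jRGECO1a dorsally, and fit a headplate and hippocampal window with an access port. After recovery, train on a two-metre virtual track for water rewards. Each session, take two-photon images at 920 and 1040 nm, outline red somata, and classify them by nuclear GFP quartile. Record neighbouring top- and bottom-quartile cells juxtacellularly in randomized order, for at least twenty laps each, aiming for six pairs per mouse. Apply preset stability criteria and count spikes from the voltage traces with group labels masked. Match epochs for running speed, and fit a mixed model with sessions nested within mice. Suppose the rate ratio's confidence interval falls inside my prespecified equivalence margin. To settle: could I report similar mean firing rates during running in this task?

An equivalence claim is most vulnerable to anything that compresses a real difference between groups. Calcium imaging could do so, because converting fluorescence into firing assumes that both groups produce comparable signals per spike, and Fos-high cells might differ in bursting or calcium handling. Here, however, jRGECO1a only locates somata. Spikes come from juxtacellular voltage traces, which resolve single events and bursts without washing out the cell's contents.

Misclassification could also pull the groups together. CA1 somata are tightly packed, and jRGECO1a can contribute some green fluorescence. Two-photon sectioning and a nuclear measurement limit both problems, since the indicator is largely excluded from the nucleus, while comparing extreme quartiles makes label reversals unlikely. GFP reflects induction over preceding hours rather than current firing, but classification is repeated each session. That delay defines what Fos-high means here without invalidating the comparison.

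Electrode searches can favour active neurons, an important concern in CA1, where many pyramidal cells fire little on a given track. Choosing cells visually before recording greatly reduces that bias. Neighbouring pairs share approximately the same depth, viral exposure and surgical disturbance, and randomized order prevents declining motivation from consistently affecting one group. Twenty laps sample place fields repeatedly, speed matching addresses the main behavioural influence on rate, and stability criteria guard against injured or drifting recordings.

Pyramidal firing rates vary widely, so about sixty pairs might yield a broad interval. That would make equivalence harder to establish, however, and the supposed interval already fits inside the preset margin with clustering accounted for. Similar means could coexist with different spatial tuning or burst structure, but the proposed statement claims nothing about either.

The risk that this design would manufacture similarity appears low, and the work can go ahead as planned. Given the stated result, it would be reasonable to report, with fairly high confidence, that the sampled Fos-GFP-high and Fos-GFP-low cells had similar mean firing rates during running in this task, within the prespecified margin.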